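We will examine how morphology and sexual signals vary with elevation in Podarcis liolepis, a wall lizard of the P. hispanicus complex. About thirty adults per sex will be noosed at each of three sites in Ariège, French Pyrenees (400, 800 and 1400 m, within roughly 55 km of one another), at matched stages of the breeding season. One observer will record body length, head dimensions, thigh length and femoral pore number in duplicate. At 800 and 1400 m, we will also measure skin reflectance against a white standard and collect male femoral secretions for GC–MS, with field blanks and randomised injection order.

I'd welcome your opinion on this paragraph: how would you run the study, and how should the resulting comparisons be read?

If I imagine this study reaching a wrong answer despite good duplicates and clean blanks, I end up back at the choice of animals and sites, which those controls cannot check.

My first thought is ancestry, because the P. hispanicus complex contains cryptic lineages. To mislead me, a deep lineage boundary would have to fall between these sites and affect the measured traits. But most of that diversity lies in Iberia and North Africa, and P. liolepis is the complex's recognised representative in this part of France. With sites within 55 km on the same side of the Pyrenees, I think such a split is unlikely, and I wouldn't make genotyping a prerequisite. I would identify each animal carefully to exclude the co-occurring P. muralis.

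Next I wonder about the sites themselves. Each elevation is represented by one locality, so substrate, diet or population density could contribute differences as large as those due to climate. That limits what I can say about cause, although the population comparisons remain valid.

Finally, highland adults could simply be larger, giving them bigger heads and longer thighs. That is plausible, but body length is already recorded, so I can separate size from shape.

I would run the study essentially as written, keeping the matched breeding stages, single observer, blanks and randomised injections. I would model morphology by site and sex, adjusting head and thigh measurements for body length, measure reflectance at a consistent body temperature, and analyse secretion profiles as compositional data. I would read the results as real differences among populations of one species living at different elevations. Morphology can show whether three sites follow an elevational trend, while colour and chemistry give a contrast between 800 and 1400 m only. Either may be consistent with an elevation effect, without distinguishing adaptation from plasticity.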